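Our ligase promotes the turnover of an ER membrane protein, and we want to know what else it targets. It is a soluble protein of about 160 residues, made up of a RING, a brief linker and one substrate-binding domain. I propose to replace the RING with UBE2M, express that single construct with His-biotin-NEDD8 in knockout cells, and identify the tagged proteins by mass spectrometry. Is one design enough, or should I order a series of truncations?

One design is enough here. A truncation series matters when removing the RING leaves a large, membrane-embedded protein. In the case of AMFR/gp78, that long fusion labels poorly despite being expressed, while short cytosolic fragments containing the CUE domain work. That is why membrane ligases deserve a comparison of long and short fusions.

Your substrate sits in a membrane, but your ligase has no membrane region. Taking away its RING leaves a single binding domain, which is already the shortest useful fragment. Further trimming would cut into the part that captures substrates.

Run the ordinary checks. With the unfused ligase as a baseline, blot for fusion expression, increased NEDD8 conjugates and modification of your known target. Use unfused UBE2M and a binding-defective version to control for labeling that is independent of binding. Once the fusion passes, purify on nickel and then streptavidin, and leave the ligase's own peptides out of the hit count. Go ahead and order the RING replacement as you proposed.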